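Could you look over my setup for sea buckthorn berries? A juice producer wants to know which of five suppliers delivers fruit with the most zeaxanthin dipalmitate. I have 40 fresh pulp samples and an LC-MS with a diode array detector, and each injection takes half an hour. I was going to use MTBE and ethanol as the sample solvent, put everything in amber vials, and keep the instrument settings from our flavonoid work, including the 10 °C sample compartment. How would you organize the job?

Change the compartment to 20 °C before anything else. At 10 °C, this diester's signal can drop by roughly a tenth every hour, enough to swamp differences among suppliers. It probably crystallizes, which amber glass cannot stop and which can happen even with MTBE in the vial.

1. Extract about 80 mg of pulp per mL of 2:1 ethanol:hexane, since much heavier loads can saturate the solvent. Include 0.1–0.2% butylated hydroxytoluene as your defense against oxidation.

2. Partition with water and hexane, collect the upper layer, and extract again with hexane. Dry the combined hexane layers under nitrogen and keep them dry at −20 °C.

3. Right before running, add 0.3 mL of MTBE per 50 mg of pulp. Once the residue dissolves, add 0.6 mL of ethanol and filter. Skimping on MTBE costs diester signal.

4. If one ester dominates, run a tenfold dilution too, so that it does not saturate the detector.

5. Rehearse the wait with your most concentrated extract. Inject it as soon as it enters the compartment, then every hour for the full sequence, which is twenty hours plus standards. Fit area against hours for each compound. Drift in percent per hour equals 100 × slope / intercept.

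6. If the diester sinks while free xanthophylls hold, look at 450 nm. A decline there too argues against ionization drift. Bring the vial to room temperature, mix, and inject again. If the peak returns, use a warmer compartment, dilute, or raise the MTBE share while peak shape remains acceptable, and repeat the rehearsal.

7. With drift removed, measure repeatability and set separate limits for trend and scatter. Don't assume 5% precision, as mass spectrometric areas for these pigments may scatter by a fifth or so, with absorbance often steadier.

8. Run the suppliers in mixed order.

Crystallization is an inference, and your oily pulp may behave differently from other fruit, so do not skip step 5. Stability much beyond a day is unestablished.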